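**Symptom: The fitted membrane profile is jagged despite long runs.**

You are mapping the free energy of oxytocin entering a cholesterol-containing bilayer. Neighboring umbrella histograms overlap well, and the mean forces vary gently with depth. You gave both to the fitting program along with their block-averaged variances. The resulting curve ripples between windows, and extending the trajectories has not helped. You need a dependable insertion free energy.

**Likely cause:** In a Gaussian process fit with a learned kernel, those variances allow for sampling error alone. The length scale then shrinks to accommodate model mismatch, which extra simulation cannot remove. A value far below the window spacing supports this diagnosis.

**Fix:** Replace the supplied variances with two unknowns, one shared by histogram values and one by mean forces. Estimate them jointly with the length scale and amplitude, allowing them to exceed the block variances substantially.

**Confirm:** This remedy has had limited testing, so compare the refitted curve with weighted histogram analysis wherever sampling is good.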